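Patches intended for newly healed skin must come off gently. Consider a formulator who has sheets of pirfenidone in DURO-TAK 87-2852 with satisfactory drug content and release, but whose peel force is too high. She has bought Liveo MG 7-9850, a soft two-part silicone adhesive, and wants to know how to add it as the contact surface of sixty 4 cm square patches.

A hastily assembled patch could give a pleasingly low peel force while leaving its silicone on the skin. That is the risk of curing the gel separately and laminating it, because cured gel holds acrylic poorly. The silicone should crosslink on the matrix itself.

First dry the matrix uniformly to below 1% residual solvent, starting with one hour at 80 °C. Cool it and fix it flat. Mix the silicone 1:1, remove air, and knife-coat it onto the matrix within about 30 minutes. Apply 15–20 mg/cm², which adds 240–320 mg to each 16 cm² patch. Treat 10 mg/cm² as borderline, because such thin coats may cure incompletely and detach. Heat at 80 °C for 20 minutes, add a low-density polyethylene liner, and cut.

Before making all sixty, peel a few from a test surface and inspect that surface. Smears or transferred gel call for a check of drying, thickness and cure. Repeat the content and release assays too. The evidence against lamination is qualitative, and peeling a laminated control will show how your own materials behave.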